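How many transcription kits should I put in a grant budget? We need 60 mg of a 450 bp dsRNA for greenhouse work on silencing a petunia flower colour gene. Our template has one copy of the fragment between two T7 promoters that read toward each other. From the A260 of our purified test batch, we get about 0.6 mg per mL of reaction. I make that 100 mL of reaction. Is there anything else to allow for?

Your arithmetic is right, but a different template could cut that volume to very roughly 15–35 mL. Convergent promoters perform poorly in vitro, probably because polymerases meet head-on. Divergent promoters, each with its own target copy, typically make several times more. Settle the template before fixing the budget.

1. Assemble these parts in order: three terminators stopping leftward transcription, your fragment, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, your fragment again, and three terminators stopping rightward transcription. T7, rrnB T1, T7 is a suitable terminator set. A longer spacer offers no reliable gain.

2. Keep the fragments as direct repeats, with sense on top, or you will get only one strand. Build the halves separately if your supplier rejects repeats, and confirm that the clone retains both.

3. Open the plasmid in its backbone. Run a pilot at 37°C for two hours with 250 fmol of template per 20 µL.

4. Digest with DNase and RNase T1, then purify. Terminators plus removal of their unpaired tails give fewer apparent multimers than run-off transcription.

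5. Calculate dsRNA (µg) = A260 × 46.5 × dilution factor × sample volume (mL). Measuring before trimming and purification would count unpaired RNA and leave you short of kits.

6. Estimate the full-length fraction by native gel or non-denaturing ion-pair reverse-phase HPLC. Exclude shorter duplexes and the slower bands or later peaks that suggest multimers.

7. Multiply the pilot's yield in mg per mL of reaction by that fraction, and divide 60 mg by the answer. Divide this production volume by the reaction volume one kit supplies, and round up.

Budget from your pilot rather than my estimate. Support for the gain comes from few targets under one set of conditions, and long incubations may reduce it, so include your existing template as a control.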